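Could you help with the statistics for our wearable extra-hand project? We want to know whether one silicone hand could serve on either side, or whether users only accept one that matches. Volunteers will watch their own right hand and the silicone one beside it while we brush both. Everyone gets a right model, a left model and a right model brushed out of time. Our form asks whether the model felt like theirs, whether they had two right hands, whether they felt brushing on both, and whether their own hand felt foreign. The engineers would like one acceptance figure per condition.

When the real hand is visible, synchronous brushing can be felt on both hands about as strongly with a wrong-sided model as with a matching one, even though ownership drops. An overall average would dilute that drop and could make your models look interchangeable. Give the engineers an ownership figure instead.

1. Keep four scores: owning the model, owning two hands, touch on both hands and disowning the real hand. Retain your side-neutral ownership question, because people may reject "two right hands" for a left model on wording alone.

2. Write down predictions for every score. In particular, mistimed brushing should lower both ownership and dual touch, while the left model should mainly lower ownership. Strong touch ratings with that model show neither acceptance nor a failed control.

3. Make ownership primary. Subtract each volunteer's left-model rating from their synchronous right-model rating. Calculate t = mean difference/(SD of differences/√n), with n − 1 degrees of freedom, and report dz = t/√n.

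4. Analyse touch as a secondary outcome. To claim that side affects ownership more, subtract each person's touch difference from their ownership difference and test the result against zero. To call touch unchanged, run an equivalence test with bounds chosen beforehand. Evidence for preserved touch is thin, so a small decline is possible.

5. Size the study for the side comparison, which is subtler than the timing comparison. Assuming dz near 0.6, about 25 volunteers give 80% power, and pooling could roughly halve that power. Refine the estimate by piloting your own models.

6. Check ownership independently by threatening the model and comparing skin conductance responses across conditions. Expect a smaller effect, requiring about 50 volunteers.

7. Compare ratings of touch on both hands at once with ratings of touch alternating between them, to establish that duplication is simultaneous. Finally, confirm that volunteers still own their real hand, since evidence on this is mixed.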